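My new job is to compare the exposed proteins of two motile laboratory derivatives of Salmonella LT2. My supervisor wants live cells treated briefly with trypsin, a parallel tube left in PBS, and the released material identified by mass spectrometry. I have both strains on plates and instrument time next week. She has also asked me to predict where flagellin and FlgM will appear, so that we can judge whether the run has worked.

A washed suspension sitting briefly in PBS may give almost no detectable exported protein unless trypsin is present. I therefore predict flagellin and FlgM in the treated tube, with little or no FlgM in the control. I might have expected equal secretion in both, but protease can change release or recovery. Simple subtraction would then make soluble FlgM look surface-bound.

Here is what I need to do.

1. I will wash mid-log cells and incubate them with 2 µg/mL trypsin for 15 minutes at 37°C, beside a tube without enzyme.
2. I will remove the cells and digest both supernatants with fresh trypsin for about 20 hours. That way, I cannot easily blame an empty control on undigested protein.
3. Before comparing anything, I will sort hits into surface-anchored, secreted and cytoplasmic groups. This matters most. A secreted protein seen only with trypsin gets reported as showing protease-dependent recovery, with no claim of surface location.
4. I will gauge lysis for each strain and treatment from ribosomal proteins and elongation factor Tu. If FlgM is strong where they are weak, and missing where they are strong, lysis is a poor explanation.
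5. If we need the cause, I will spike intact protein into a control before cell removal to measure losses, try inactivated trypsin to see whether cleavage is required, and immunoblot pellets and supernatants. These checks are untested suggestions. Flagellar damage might boost export, trypsin might free cell-associated protein, or peptides might survive filtration better.

I must not read missing peptides as burial either, since even flagellin's exposed domain can yield none.

The evidence is limited and gives only a direction, so I will check each strain and claim no fold change, new synthesis or zero secretion. I would not expect empty controls from long incubations or concentrated medium, or this FlgM pattern without working flagellar export.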